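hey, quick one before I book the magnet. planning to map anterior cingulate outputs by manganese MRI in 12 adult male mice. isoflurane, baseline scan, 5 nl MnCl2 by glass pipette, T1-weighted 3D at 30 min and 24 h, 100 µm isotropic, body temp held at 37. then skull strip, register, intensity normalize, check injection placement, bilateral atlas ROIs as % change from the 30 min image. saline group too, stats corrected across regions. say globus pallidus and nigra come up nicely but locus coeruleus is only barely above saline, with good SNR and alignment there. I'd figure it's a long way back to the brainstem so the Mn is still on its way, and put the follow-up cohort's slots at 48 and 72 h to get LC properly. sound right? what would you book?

The distance is worth checking against the transport speed. Cingulate to locus coeruleus is roughly 7 to 10 mm of axon in a mouse, and manganese travels at very roughly a few millimetres per hour, so the leading edge should arrive within several hours. Nigra is most of the way there and is already bright in your scenario. Accumulation can continue after arrival, but manganese still being in transit at 24 h is a weak explanation.

Your comparison also assumes that these regions hold manganese equally well. Each image shows delivery minus clearance, and pallidum and nigra are avid metal accumulators that can also receive it secondhand through striatum. LC could have peaked earlier and faded, or simply receive a sparse projection. With nothing between 30 min and 24 h, you can't distinguish either from a slow rise. By 48 to 72 h, transfer across synapses would also make any LC signal harder to attribute to direct cingulate input.

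Good SNR and alignment make noise and misregistration unlikely, although LC is only a few voxels wide, so partial volume will dilute its enhancement at any time. It also borders the fourth ventricle, where leaked manganese could brighten the 30 min reference and shrink your percentage change. Saline wouldn't cancel that, but 5 nl with verified placement makes substantial leakage unlikely, and your preinjection scan would reveal it. Normalization could trim weak signals too, though such a small dose should barely shift the whole brain.

I'd make one change and book about 6 h and 24 h instead of 48 and 72 h, keeping the baseline and 30 min scans and the same schedule for saline. Stronger LC signal at 6 h would indicate a missed peak, a clear rise toward 24 h would justify later slots, and little at either would suggest weak or unresolved input. I'm fairly confident that travel time isn't the limitation, but much less sure that an early peak exists.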